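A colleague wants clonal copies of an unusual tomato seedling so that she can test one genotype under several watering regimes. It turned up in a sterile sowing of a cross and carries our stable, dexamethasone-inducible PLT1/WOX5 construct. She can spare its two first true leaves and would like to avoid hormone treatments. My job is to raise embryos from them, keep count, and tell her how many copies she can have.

With so little tissue, I am tempted to maximize embryo numbers on 10 µM dexamethasone agar. That would spend both leaves on structures stuck at the globular stage. A bead that induces just one patch should give a smaller number with a real chance of becoming plants.

I will drip sterile 1.6% alginate into excess 1% calcium chloride in 10 µl portions. After more than an hour in liquid MS with vitamins, 0.5 g/l MES and 20 g/l sucrose at pH 5.8, the beads go into matching medium containing 10 µM dexamethasone. Each leaf will lie on hormone-free, inducer-free agar with a bead on its top side. Loading for two hours and leaving one bead until embryos appear are my guesses.

Embryos should show in about a month. I will lift them off when cotyledonary and raise them without inducer, telling her to allow around eleven weeks in total for shoots. Conversion rates are unknown, so only rooted plants will count as copies. Siblings carrying the construct can supply my solvent-bead and dexamethasone-agar controls.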